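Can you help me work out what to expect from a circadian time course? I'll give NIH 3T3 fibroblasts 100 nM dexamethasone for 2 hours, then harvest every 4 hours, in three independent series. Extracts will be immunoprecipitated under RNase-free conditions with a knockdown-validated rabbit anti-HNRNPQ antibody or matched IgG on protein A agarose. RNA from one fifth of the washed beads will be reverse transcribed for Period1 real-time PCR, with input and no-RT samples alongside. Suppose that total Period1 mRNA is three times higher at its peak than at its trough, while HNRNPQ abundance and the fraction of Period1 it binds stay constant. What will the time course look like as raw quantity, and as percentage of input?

Let's write the recovered signal as total Period1, times the fraction bound, times our recovery efficiency. We have fixed the second term, and with equal extract and consistent handling the third should be steady too.

Could we just be recovering RNA stuck to beads or antibody? That background would also follow Period1 abundance, so the curve's shape cannot prove binding. It would need to approach the specific signal to matter, though, and our IgG measures it directly. At tenfold enrichment, it contributes about a tenth. IgG cannot expose a cross-reacting protein, but knockdown validation makes that unlikely. Nor should a threefold rise in one scarce transcript saturate the antibody, since the amount of HNRNPQ is unchanged.

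So we expect raw quantity to oscillate in phase with total Period1, about threefold from trough to peak, which is roughly 1.6 cycles of Ct. Percentage of input should be flat, because numerator and denominator rise together. For illustration, 2 units from 100 and 6 from 300 both give 2%. We multiply by five for the bead aliquot and correct for the input fraction, which changes the level but not the shape. The raw rhythm would reflect transcript abundance, with no rhythm in the fraction bound.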